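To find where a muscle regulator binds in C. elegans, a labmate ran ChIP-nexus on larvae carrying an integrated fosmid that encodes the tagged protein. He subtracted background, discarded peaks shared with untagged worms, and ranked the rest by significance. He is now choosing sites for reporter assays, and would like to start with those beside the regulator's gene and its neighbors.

Those are the sites to trust least. Reads from every fosmid copy align to the clone's native interval, so inflated background can crowd that entire stretch with peaks. Subtraction leaves the inflation in the remainder, and untagged worms have no extra copies to reveal it. He should exclude all peaks between the fosmid's ends, regardless of rank, and find the motif using those elsewhere. An excluded peak earns reinstatement only through independent evidence, such as a strong motif match near its summit that random windows in the interval rarely contain.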